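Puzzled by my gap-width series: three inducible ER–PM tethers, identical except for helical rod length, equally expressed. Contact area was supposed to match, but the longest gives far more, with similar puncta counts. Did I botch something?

Probably not. Longer rigid rods tend to give larger contacts with little change in number, even at equal expression. Greater reach may let more tethers engage at each contact, though the mechanism is uncertain. Expect the longest to form contacts faster too and, if your dimerizer is reversible, to release more slowly and level off further above baseline. Measure recovery for each construct, since your series probably varies persistence as well as gap width.

It is also possible that more of the long construct reaches the right membrane, which total expression won't reveal. Compare localization before induction, using surface staining if there is an extracellular tag. The measurement could also contribute, because brighter puncta look larger at a fixed threshold. Remeasure at each punctum's half maximum, and check with a luminal ER marker in TIRF. A wider gap should slightly dim that marker, so a larger footprint would be convincing.

The quickest test is to follow area to its plateau and plot it against correctly localized tether per cell. If the short tethers catch up, induce them for longer. If all three fall on one curve, match cells by localized tether.

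If the longest stays higher, as I'd expect, titrate its expression down until areas match, or include area as a covariate. Lowering the inducer tends to reduce contact number, so your counts would no longer match. Confirm the gaps by EM before attributing effects to width, since rods can tilt.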